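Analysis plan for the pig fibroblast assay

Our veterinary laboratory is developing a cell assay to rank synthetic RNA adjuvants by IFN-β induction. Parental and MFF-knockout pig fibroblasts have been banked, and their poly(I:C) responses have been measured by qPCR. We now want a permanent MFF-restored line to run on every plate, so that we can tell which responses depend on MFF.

We will locate the pig counterpart of mouse serine 146 and stably express its alanine mutant, accepting the loss of normal AMPK control. Stable wild-type protein can become so phosphorylated there that interferon induction stays defective despite good expression and fission.

Because this is known only from mouse fibroblasts, we will compare eight-hour IFN-β against transient wild type and against stable wild-type, phosphomimetic and vector lines. Wild-type add-backs will be judged by their phosphorylated-to-total MFF ratio relative to parental cells. No line will qualify on band intensity or mitochondrial shape.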